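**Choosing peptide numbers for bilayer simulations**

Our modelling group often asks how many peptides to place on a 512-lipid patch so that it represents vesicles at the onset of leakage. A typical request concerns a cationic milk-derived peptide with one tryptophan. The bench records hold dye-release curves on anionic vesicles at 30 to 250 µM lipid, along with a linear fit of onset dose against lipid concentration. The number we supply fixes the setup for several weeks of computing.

1. Do not multiply the leakage slope by 512. That slope is only an apparent coverage, and the accompanying partition coefficient can be several times the fluorescence value. The evidence is too sparse to justify rescaling, so measure binding.
2. Reproduce the onset incubations with unloaded vesicles, including buffer, temperature and duration. Cover each undiluted peptide concentration P and lipid concentration L, because affinity can move up or down with either.
3. Scan the emission of stirred samples at 280 nm excitation. Subtract lipid blanks, since scattering distorts band shapes.
4. Fit one log-normal band to a lipid-free peptide standard. This defines the unbound signal.
5. Fit two such bands to each sample, holding the unbound position and width constant. Leave the other band adjustable, which removes any need for a fully bound standard.
6. Compute F = standard concentration × (sample unbound amplitude/standard amplitude), then x = (P − F)/L. Require a blue-shifted bound band and x between zero and P/L to catch faulty fits.
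7. Supply 512x, rounded, together with P and L, because the count belongs to those conditions.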